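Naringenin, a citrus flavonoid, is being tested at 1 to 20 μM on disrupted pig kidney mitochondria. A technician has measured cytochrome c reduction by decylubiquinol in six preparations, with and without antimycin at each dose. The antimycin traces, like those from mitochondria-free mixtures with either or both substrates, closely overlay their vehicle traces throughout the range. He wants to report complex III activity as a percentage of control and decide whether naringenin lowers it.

Question 1. How do these readings arise?

Complex III passes electrons from decylubiquinol to cytochrome c, whose absorbance at 550 nm increases on reduction. Some reduction also occurs by other routes. Antimycin blocks the enzyme, so the rate that remains estimates this background. Taking it away from the total gives the enzyme's share, provided that the background runs equally fast in both cuvettes.

Question 2. Is there reason to distrust that calculation here?

No. Trouble arises when a redox-active additive reduces cytochrome c, oxidizes the quinol or shuttles electrons between them. The antimycin rate can then climb while the total stays level, which imitates inhibition. A flavonoid makes this worth a thought, but the technician's antimycin traces match vehicle at every dose, and so do his enzyme-free mixtures. With the background fixed, any change in the difference comes from the total. Ordinary subtraction is adequate, and no further interference work is needed.

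Question 3. What steps produce the result?

First, fit the initial linear portion of every trace and average technical replicates within each preparation.

Second, subtract the antimycin slope from the total slope for the same preparation and dose.

Third, divide this difference by the path length and by the reduced-minus-oxidized extinction coefficient of cytochrome c. Multiply by the assay volume and divide by the protein mass to obtain specific activity.

Fourth, divide each activity by that preparation's vehicle activity and multiply by 100.

Fifth, plot the mean percentage against dose with confidence intervals, treating the six preparations as the independent replicates.

Finally, read the curve in the normal way. A clear decline supports inhibition of complex III under these conditions. A flat curve with tight intervals indicates little effect up to 20 μM, whereas broad intervals leave the answer uncertain.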